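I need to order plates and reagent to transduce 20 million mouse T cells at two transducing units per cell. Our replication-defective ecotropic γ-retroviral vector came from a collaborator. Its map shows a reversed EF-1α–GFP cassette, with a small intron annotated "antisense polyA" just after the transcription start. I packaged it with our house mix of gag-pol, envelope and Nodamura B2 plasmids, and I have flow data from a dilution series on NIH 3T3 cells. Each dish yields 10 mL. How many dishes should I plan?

Make a small batch without B2 before ordering, because your present titer probably overstates the number of dishes you need.

B2 counters the response to double-stranded RNA formed between a reversed cassette's transcript and the vector genome. Your intron already prevents that pairing by ending the opposing transcript early, and it is spliced from the genome before packaging. With nothing left to rescue, B2 can reduce yield. The evidence is limited and the mechanism unproven, so measure the loss yourself.

1. Check that the intron is oriented for splicing from the genome and lies 10–30 nucleotides after the EF-1α transcription start. Its polyadenylation signal should be trimmed so that it cannot terminate the genome.

2. Prepare at least three pairs of transfections, with and without B2. Replace the omitted DNA with empty plasmid and change nothing else.

3. Expect almost no GFP in the producers. That is how this construct should behave, so harvest as normal.

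4. Titer on NIH 3T3 cells, using wells below 20% positive. Transducing units (TU) per mL equal positive fraction × cells seeded ÷ mL of supernatant. Positive cells should be as bright as those given a vector without the insert, indicating efficient splicing.

5. Adopt the mix without B2 unless your pairs clearly favor keeping it. If yield remains poor, look for splice sites flanking the packaging signal, which could compete with the intron. Re-entry of spliced particles into human producers would be another suspect if you changed to VSV-G.

6. Size the order from the new titer. You need 40 million TU, so dishes = 40,000,000 ÷ (TU/mL × 10 mL), rounded up. If you obtain one million TU/mL, that means four dishes before allowing for handling losses.

Finally, try the dose on a small aliquot of activated T cells, since they may transduce less readily than fibroblasts.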